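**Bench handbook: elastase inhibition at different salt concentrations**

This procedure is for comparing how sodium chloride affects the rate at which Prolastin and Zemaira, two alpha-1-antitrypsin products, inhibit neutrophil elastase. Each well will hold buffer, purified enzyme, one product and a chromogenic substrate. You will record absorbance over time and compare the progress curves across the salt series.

1. Match the products by inhibitory activity, as usual. They stop being interchangeable when filtrate from treated PBMCs is used to lower LPS-induced IL-1β release, where native Zemaira works and Prolastin has no detectable effect. These wells contain no cells, so that concern does not apply.
2. Titrate each product against a fixed amount of elastase, because total protein can include inactive molecules. Thiol matching is unnecessary.
3. Include uninhibited enzyme at every salt concentration, since salt can affect elastase itself.
4. Load equal inhibitory amounts of both products and run the series.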